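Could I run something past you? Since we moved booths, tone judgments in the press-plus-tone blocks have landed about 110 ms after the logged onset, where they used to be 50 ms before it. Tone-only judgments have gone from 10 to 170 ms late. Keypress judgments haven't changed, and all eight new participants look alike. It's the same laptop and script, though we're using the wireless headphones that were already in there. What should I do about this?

Swap the wireless headphones for wired ones, ideally your old pair. They are almost certainly delivering the tone about 160 ms after the script logs it, which is typical of Bluetooth. Both tone conditions moved by exactly that amount while keypress judgments stayed put, so your participants are simply reporting a sound that arrives late.

Before changing anything, measure the delay, because you'll want it for those eight datasets. Put a microphone by the earcup where it also picks up the key click, and record 30 to 50 trials on a separate device. Measure from click to tone onset in Audacity, then repeat with the wired pair. The difference should be near 160 ms. Look at the spread too, and reconnect the wireless pair a few times, as latency can vary between connections. If the lag survives on a cable, turn off audio enhancements and check the output device and buffer settings, since the laptop may have switched drivers.

Your binding effect looks intact. It was -50 minus 10 before and is 110 minus 170 now, giving -60 ms both times, because a constant delay cancels in the subtraction. However, these eight experienced a longer gap between press and tone, about 410 ms if you programmed 250. Binding can depend on that interval, and correcting the timestamps can't undo it.

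I'd therefore replace them in the main sample if recruitment is easy or the interval was preregistered, and report them separately. Otherwise, subtract the measured extra delay from their tone errors, document the change, and show the results with and without them. Make that decision before running your main comparisons, especially if all eight belong to one experimental group.

For future sessions, don't compensate by triggering the wireless tone earlier, as the lag may not stay constant. Switch Bluetooth off, select the wired output by name in the script, match the original volume, and repeat the microphone check whenever the room or equipment changes.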